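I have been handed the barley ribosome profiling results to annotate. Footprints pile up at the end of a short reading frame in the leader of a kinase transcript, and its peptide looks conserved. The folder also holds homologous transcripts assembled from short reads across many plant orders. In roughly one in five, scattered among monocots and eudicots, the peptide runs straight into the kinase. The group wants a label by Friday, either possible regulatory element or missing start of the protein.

Assemblies capture whichever splice variants a gene makes, and even a true regulatory uORF can be joined to its main ORF in around a quarter of homologues, across distant plants. My scattered fusions therefore cannot establish misannotation. I'll calculate fused / (fused + separate) from ten or more transcripts, then repeat that for known regulators in these assemblies. The plant cutoff of 0.3 rests on thin evidence near the boundary, so I'll confirm that it keeps them. If my candidate sits slightly under the checked cutoff, I'll label it unresolved and request a reporter assay.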